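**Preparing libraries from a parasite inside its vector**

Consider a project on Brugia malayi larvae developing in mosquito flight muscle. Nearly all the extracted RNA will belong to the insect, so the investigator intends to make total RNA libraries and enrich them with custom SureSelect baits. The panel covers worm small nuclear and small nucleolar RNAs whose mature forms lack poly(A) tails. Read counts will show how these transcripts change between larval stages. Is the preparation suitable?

When the targets are this worm's messenger RNAs, capture from total RNA brings along enough rRNA to raise sequencing needs roughly two- to sixfold over selecting poly(A) RNA first. Laboratories differ in their results, so such projects should check with a pilot capture.

This panel, however, targets molecules without tails. Oligo(dT) beads would leave them in the discarded liquid, and no later enrichment could restore them. Total RNA is the correct input. Prepare the libraries from unselected extracts and hybridize them as planned.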